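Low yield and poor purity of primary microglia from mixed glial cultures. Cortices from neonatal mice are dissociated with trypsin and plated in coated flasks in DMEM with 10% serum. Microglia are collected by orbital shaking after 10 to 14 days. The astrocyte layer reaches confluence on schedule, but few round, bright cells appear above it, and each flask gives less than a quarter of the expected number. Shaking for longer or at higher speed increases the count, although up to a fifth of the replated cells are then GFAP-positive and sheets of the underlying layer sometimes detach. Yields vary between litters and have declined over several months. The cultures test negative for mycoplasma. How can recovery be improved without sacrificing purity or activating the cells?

The likeliest problem is that too few microglia are growing, so harder shaking only strips astrocytes. With a decline over months, I'd suspect the serum lot first, since serum can support astrocytes well and microglia poorly. Split one preparation between your current serum and one or two other heat-inactivated lots, each with and without 10 ng/mL M-CSF from about day 5. Improvement with new serum identifies the cause, while rescue by M-CSF alone suggests insufficient growth factor. Avoid GM-CSF if phenotype matters, and keep any supplement consistent across experiments.

Next, look at feeding. Frequent complete changes remove both astrocyte-derived growth factors and loose microglia. Change the medium fully a day or two after plating, then replace only half every four or five days once confluent, and allow until day 14 to 18 if necessary.

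Variation between litters points to the starting tissue. Use P0 to P2 pups, remove the meninges thoroughly, limit trypsin to about 15 minutes, add DNase and plate two or three brains per poly-D-lysine-coated T75.

To harvest, tap the flasks or shake at about 150 to 180 rpm for an hour at 37°C. Plate the cells and wash after 30 to 60 minutes, because microglia attach faster than the contaminants. Refeed the flasks with half conditioned medium and you can usually harvest again a week later. Rest the microglia for 24 to 48 hours before experiments, and aim for over 95% Iba1-positive cells.

It is also worth staining one mixed culture for Iba1. If microglia are plentiful within or beneath the astrocytes, recovery is the problem, and mild trypsinisation is the better method. At around three weeks, apply 0.25% trypsin-EDTA diluted 1:3 in serum-free DMEM for 30 to 45 minutes. The astrocyte sheet lifts off, leaving microglia attached. CD11b magnetic selection is a dependable fallback. Whichever you adopt, check that basal TNF is low and rises with LPS.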